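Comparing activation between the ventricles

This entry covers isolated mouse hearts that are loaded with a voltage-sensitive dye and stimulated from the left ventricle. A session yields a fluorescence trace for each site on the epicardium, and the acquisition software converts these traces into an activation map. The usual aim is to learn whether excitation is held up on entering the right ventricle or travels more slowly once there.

Look at the upstrokes before interpreting the map. Over the thin right wall they often rise quickly and then creep to a peak, probably because the septum shines through. The creep raises the total amplitude, so the customary 50% crossing comes about 2 ms late. Even a smooth, repeatable delay of that size may be wholly artifact.

1. Record a fast dye at a high rate, such as 10 kHz, so that both phases are visible. At 250 Hz an upstroke occupies only one or two samples, and slow indicators such as ArcLight blur its shape.
2. Sort minimally filtered upstrokes into three classes: uniform, slow foot then fast rise, and fast rise then slow phase. Map the classes. The third causes the large error, so distrust late activation that overlaps it.
3. Retime all sites at the peak of the Savitzky–Golay derivative, which depends less on the final amplitude. Use the shortest window that gives a stable peak, since long windows merge the phases, and confirm that the peak sits on the initial fast rise.
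4. Map the 50% time minus the derivative time, then recalculate delays and velocities. Any shrinkage shows dependence on the timing criterion. Retiming removes only about half the error, so a remaining 1 ms may still be false.
5. To establish a real delay, record unipolar electrograms and time their steepest downstroke. Calculate optical error as the mean time of the surrounding optical sites minus the electrode time. Summarize by region and shape, because whole-heart averages dilute the bias. Uniform upstrokes should give errors near zero.
6. Without electrodes, report both timings, and do not ascribe a 1–2 ms lag to conduction where upstrokes have two phases.

Never subtract these approximate errors as a correction. The evidence is thin, the septal source is inferred, and optics, wall thickness and activation sequence may change them. Step 5 measures them on your own rig.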